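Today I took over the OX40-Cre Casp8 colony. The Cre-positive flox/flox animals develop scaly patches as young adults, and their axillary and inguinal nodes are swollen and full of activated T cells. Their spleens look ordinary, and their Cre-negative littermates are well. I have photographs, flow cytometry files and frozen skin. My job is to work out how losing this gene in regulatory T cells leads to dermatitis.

I cannot assume that T cells started this. OX40-Cre deletes extensively in normal epidermis and follicles too, so I should regard these mice as keratinocyte knockouts as well. Diseased skin could explain the activated nodes and spared spleens.

I will graft mutant marrow, or Cre-only control marrow, into irradiated, congenic, Cre-negative recipients, and wild-type marrow into mutants and controls. After eight to twelve weeks, I will check chimerism and follow the lesions. If disease tracks the host, I will suspect the epidermis. If it tracks the donor, I will test purified T cells next.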